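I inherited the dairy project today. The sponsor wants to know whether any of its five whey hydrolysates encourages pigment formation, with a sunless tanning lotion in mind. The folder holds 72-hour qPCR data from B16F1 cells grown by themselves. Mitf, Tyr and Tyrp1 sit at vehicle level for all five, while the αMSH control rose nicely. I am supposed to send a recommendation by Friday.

I can't reject these yet. Without keratinocytes supplying αMSH, a hydrolysate that boosts its effect could look blank, and the control would work regardless. I'll titrate the hormone around 0.2 nM and take the highest dose that does nothing by itself. Then I'll repeat each hydrolysate with and without it for 72 hours, calculating 2^(−ΔΔCt) for each mixture against that dose alone. A rise only in the mixture points to a potentiator. The idea has scant backing, and that is in B16F10, so Friday's message will simply say that a retest is needed.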